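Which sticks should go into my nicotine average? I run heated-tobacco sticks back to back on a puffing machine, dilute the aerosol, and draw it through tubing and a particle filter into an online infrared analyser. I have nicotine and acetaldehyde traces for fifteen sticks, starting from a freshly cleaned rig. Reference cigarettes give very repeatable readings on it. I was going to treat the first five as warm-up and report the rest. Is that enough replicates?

Keep the earliest sticks, and get your replicates from several short runs, each with clean tubing and a fresh filter.

Heated-tobacco deposits can soak up nicotine and release it slowly. As they grow, nicotine reads lower and later, so a tidy plateau may understate the yield. Cigarettes may not show this, so their repeatability cannot validate your measurement.

For each stick, subtract the acetaldehyde peak time from the nicotine peak time. Also calculate yield as total diluted flow times the integrated, background-corrected mass concentration, tail included, at matching temperature and pressure. Retain sticks from number one until just before the delay grows or the yield falls, perhaps three or four.

One sensible but untested rule is to stop when the delay increases by more than one measurement interval, or yield drops by more than twice the standard deviation of replicate first sticks. Average within runs, then report the mean, spread across runs and cutoff.

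Evidence for this drift is limited, so check that cleaning restores your signal and timing, and compare with pad collection and chromatography.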